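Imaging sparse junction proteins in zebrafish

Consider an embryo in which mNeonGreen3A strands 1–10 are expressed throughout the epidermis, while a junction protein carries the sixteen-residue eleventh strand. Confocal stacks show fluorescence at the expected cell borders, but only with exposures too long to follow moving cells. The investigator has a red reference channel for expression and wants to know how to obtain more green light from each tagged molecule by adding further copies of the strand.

Green signal arises when an accessible eleventh strand completes a barrel with the large fragment. Extra strands therefore help only while they remain accessible. Native mNeonGreen3A repeats seem to bury one another through hydrophobic contacts, and a fourfold repeat is scarcely brighter than a lone tag, even with surplus partner.

The remedy is to alter the repeating unit. Delete its dispensable last three residues, an aspartate and two methionines. To the remaining thirteen, append one or two aspartates to encourage repulsion, and try each version with tyrosine in place of phenylalanine 12. Retain five-residue glycine-serine spacers and attach each array to a folded protein.

Selection must be made among complete arrays, with the native array alongside, since a good single tag may repeat badly. Supply excess large fragment with its own marker, and express the red reference from the tag's transcript. Compare median green-to-red ratios in marked cells, including single-tag and intact-protein controls.

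The mechanism is inferred from prediction, and performance in embryos needs checking directly. Verify the spectrum and inspect strongly expressing cells for aggregates.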